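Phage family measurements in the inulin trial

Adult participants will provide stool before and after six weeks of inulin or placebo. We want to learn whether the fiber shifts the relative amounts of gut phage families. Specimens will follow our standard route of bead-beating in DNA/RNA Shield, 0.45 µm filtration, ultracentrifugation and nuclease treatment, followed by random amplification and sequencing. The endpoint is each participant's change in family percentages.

1. Never amplify a whole extract. Hold some back from every visit, because it is your only record of the starting mixture. After either single-primer amplification (SISPA) or multiple displacement amplification (MDA), all but about a tenth of reads can be Microviridae. If that share is inflated, it could mask a response to fiber.

2. Pilot both methods on a few extracts spanning both visits. This dominance isn't seen to the same degree in every lab, and head-to-head data are sparse, so verify it here.

3. Quantify a resident Microviridae phage and a dsDNA phage by qPCR in the held-back extract and each product. Use several short targets per genome to even out SISPA's patchy coverage.

4. Divide the Microviridae count by the dsDNA count, and compare each product with its starting extract. Similarity between the products alone says nothing certain about accuracy.

5. Fix the endpoint assay before unblinding. With no increase, assess enrichment and participant differences. With an increase under MDA only, prefer SISPA for sequencing. With an increase under one or both, measure the fiber effect in unamplified material.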